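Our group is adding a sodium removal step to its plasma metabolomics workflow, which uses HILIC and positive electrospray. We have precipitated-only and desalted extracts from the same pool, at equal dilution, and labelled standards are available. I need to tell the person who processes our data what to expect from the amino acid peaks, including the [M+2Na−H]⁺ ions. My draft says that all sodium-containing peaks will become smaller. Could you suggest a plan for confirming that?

Change that sentence first, because some of those peaks may grow even with over 90% of the sodium gone. Adduct area reflects recovery, ionization efficiency and adduct fraction multiplied together. For polar amino acids, suppression by sodium probably limits the signal more than sodium supply does.

Begin by plotting m/z 226.95, the sodium formate cluster, to establish where sodium elutes and how much was removed. Then sort your amino acids by retention. Mark polar ones following sodium as likely to increase. Mark only the earliest, least polar ones, such as leucine and phenylalanine, as likely to decrease. Intermediate ones may stay level.

Next, tabulate absolute areas for adducts and protonated ions separately. A ratio alone would hide the fact that both can rise.

Finally, infuse your labelled standards after the column during injections of both extracts and solvent. Calculate 100 × (extract signal / solvent signal) − 100 at each retention time, where negative values mean suppression. This pattern rests on little evidence, so let your own measurements set the expected sizes.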